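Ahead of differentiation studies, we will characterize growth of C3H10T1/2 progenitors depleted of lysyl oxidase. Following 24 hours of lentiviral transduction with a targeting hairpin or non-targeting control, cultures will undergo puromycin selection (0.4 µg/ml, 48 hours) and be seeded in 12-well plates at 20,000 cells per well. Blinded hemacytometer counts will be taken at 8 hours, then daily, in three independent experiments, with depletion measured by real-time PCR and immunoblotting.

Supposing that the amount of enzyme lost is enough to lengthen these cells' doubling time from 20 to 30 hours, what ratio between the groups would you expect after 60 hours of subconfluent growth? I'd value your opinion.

The design uses a single targeting hairpin, which raises the possibility that partial sequence matches will silence other genes. The non-targeting control accounts for transduction, selection and hairpin expression, but it would not share those sequence-specific effects. To alter the prediction, though, this hairpin would have to affect another growth-limiting gene strongly enough to move the doubling time appreciably away from 30 hours. Nothing here points to that, and you have specified that enzyme loss itself is enough to produce the slowing. A second hairpin or a rescue would help establish that cause experimentally, but the expected ratio follows directly from the two doubling times.

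In 60 hours, controls doubling every 20 hours will complete three doublings and increase eightfold. Depleted cells doubling every 30 hours will complete two and increase fourfold. If 20,000 cells attach and begin growing in each well, that gives roughly 160,000 control cells and 80,000 depleted cells.

The absolute numbers may be somewhat lower because some cells will fail to attach after selection, but an equal proportional loss cancels from the ratio. Your 8-hour count also lets you correct for unequal attachment by expressing each group relative to its own starting number. If that count is time zero, the 60-hour point falls 68 hours after seeding. Fit log cell number against time over the subconfluent counts in each experiment, and read the doubling times and the ratio from those fits. Hemacytometer error is roughly 10 to 20% when enough cells are counted, so a difference of this size should be readily visible across three experiments.

I would expect **a control-to-depleted ratio of about 2:1**, with the depleted wells containing half as many cells.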